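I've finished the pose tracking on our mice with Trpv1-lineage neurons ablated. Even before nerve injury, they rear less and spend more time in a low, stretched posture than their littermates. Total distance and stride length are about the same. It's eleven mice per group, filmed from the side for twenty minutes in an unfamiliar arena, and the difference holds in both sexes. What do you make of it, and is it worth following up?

It's worth following up. Low, stretched postures with less rearing in an unfamiliar arena look most like risk assessment, so my first guess is greater caution. Normal distance and stride argue against gross limb impairment.

Next would be trunk control. Some back muscle proprioceptors express Trpv1 before birth, so your ablation may kill them, though whether that changes posture is uncertain. Altered thermal sensing, body temperature or subtle weakness are also possible.

Start with your existing videos, scored blind. Stretching that clusters early, points away from the walls and ends in retreat suggests caution. Then film in the home cage or after three days of habituation. If the difference persists, check body temperature, try a floor at about 30°C, and test beam walking and grip strength. Also count parvalbumin neurons in T6 to T9 ganglia, innervated erector spinae spindles and VGLUT1 boutons on median motor column neurons, since lumbar ganglia and leg muscles could look normal.

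Either way, analyse your nerve injury results against each mouse's own baseline.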